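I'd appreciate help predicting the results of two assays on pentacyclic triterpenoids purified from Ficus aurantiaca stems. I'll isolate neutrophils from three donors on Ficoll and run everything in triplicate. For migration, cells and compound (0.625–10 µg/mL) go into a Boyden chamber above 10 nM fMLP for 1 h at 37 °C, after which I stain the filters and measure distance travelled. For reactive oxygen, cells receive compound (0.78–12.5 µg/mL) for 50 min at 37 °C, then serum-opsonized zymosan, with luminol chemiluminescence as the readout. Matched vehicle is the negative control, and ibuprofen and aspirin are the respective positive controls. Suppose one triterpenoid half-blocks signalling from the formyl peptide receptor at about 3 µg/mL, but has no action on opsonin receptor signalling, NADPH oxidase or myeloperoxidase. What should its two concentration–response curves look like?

Migration towards fMLP depends on the formyl peptide receptor, whereas opsonized zymosan acts mainly through complement and Fc receptors, with luminol reporting the resulting oxidase and myeloperoxidase activity. Your compound therefore interrupts only the first assay's pathway.

Cell killing could lower both readouts, but it would have to occur within about an hour at no more than roughly 25–30 µM, and near 7 µM to explain the migration midpoint. Nothing here suggests such rapid toxicity, and the zymosan assay covers similar exposures at higher doses, so a preserved burst would itself show that the cells remain functional.

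Expect migration distance to fall with concentration, from slight inhibition at 0.625 µg/mL, through roughly half of the fMLP-driven response near 3 µg/mL, to strong inhibition at 10 µg/mL, approaching the random-migration baseline. The midpoint may shift somewhat because movement is not strictly proportional to signalling. Chemiluminescence should stay near vehicle from 0.78 to 12.5 µg/mL, giving a flat curve with no IC50.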